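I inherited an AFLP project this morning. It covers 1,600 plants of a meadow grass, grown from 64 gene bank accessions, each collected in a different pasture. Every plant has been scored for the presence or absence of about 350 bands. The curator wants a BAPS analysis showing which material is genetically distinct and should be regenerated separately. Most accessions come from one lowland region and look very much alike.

What matters most is whether the search can find a distinct group of only 25 or 50 plants. Using bands instead of microsatellites doesn't alter how BAPS begins: the maximum K restricts how many pieces the initial partition has. If I enter 20 because I expect fewer than ten groups, a subtly different accession may be absorbed immediately and never come out. Getting the same answer ten times wouldn't reveal that. The accession labels give me a way to detect it.

First, I'll freeze one data matrix and one likelihood model. The log marginal likelihood (logML) is analytical, so all my scores will then be directly comparable.

Second, I'll run group clustering on the accessions, with ten repeats at K = 30. Arranging 64 units is far easier than arranging 1,600. The best logML becomes my target, because a search over plants could legitimately return that very partition.

Third, I'll cluster single plants, with repeats, and subtract the target from their best score. Exponentiating the difference gives the posterior odds under a uniform prior. A negative difference proves that the search missed something better.

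Fourth, I'll push K to 100, 300, 500 and 800, splitting the jobs between machines. I can stop when the difference is at least zero and further increases bring no gain. There is little evidence on how high is enough, so my scores must settle that.

Fifth, if our build accepts a starting partition, I'll give it the accession solution and let individual plants move. That may succeed at a much lower K.

Finally, I'll take the best partition, see whether the routes place plants alike, and record all ceilings and both levels' scores before any admixture work.

If seed lots were badly mixed, my target will be too easy, and I'll depend on raising K. Even a winning partition may not be the global best, and a tiny cluster could be one mother's seedlings.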